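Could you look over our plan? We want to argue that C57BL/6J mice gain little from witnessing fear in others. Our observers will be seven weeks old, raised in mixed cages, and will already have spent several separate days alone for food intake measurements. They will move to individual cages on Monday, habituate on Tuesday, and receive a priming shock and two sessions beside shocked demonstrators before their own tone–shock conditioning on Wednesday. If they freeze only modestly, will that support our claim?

Keep the observers with their cagemates before and between sessions, and separate them only briefly for procedures. As written, the plan won't support your claim. Young C57BL/6J observers with earlier day-long isolations freeze less after about two days alone, mainly during their own tone–shock trials, so you could blame the strain for a housing effect. Isolation may shrink the benefit of witnessing distress, or it may lower conditioning or freezing generally. Either way, cancel Monday's move, and judge the benefit against group-housed controls whose demonstrators receive only tones.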